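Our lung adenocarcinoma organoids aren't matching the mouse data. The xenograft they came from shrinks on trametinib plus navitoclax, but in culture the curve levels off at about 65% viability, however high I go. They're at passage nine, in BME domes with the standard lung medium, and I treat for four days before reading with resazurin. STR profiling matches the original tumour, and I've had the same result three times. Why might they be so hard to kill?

My best bet is that the medium protects them. The likely causes, in order, are:

- FGF7, FGF10 and any EGF drive rebound signalling after MEK inhibition, while SB202190 can raise ERK activity and Y-27632 limits apoptosis. Withdraw these a day before dosing.
- Four days of treatment may mostly show arrest, and arrested cells still reduce resazurin. Treat for seven, redosing every two to three days, with a day-zero reading.
- MCL-1, which navitoclax spares, may maintain survival. Try adding S63845.

Compare full and stripped medium, each with vehicle and staurosporine controls, measuring phospho-ERK and caspase 3/7 at 24 to 48 hours. Killing only after stripping implicates the medium, while suppressed ERK without apoptosis suggests MCL-1. If nothing helps, thaw an earlier passage, since STR cannot exclude subclone selection.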